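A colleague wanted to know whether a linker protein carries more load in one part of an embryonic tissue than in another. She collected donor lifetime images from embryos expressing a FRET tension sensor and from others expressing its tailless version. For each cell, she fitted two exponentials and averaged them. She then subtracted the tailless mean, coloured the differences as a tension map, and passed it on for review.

The map assumes that the tailless construct marks zero force, and that needs checking first. Such controls usually have shorter lifetimes than their sensors, but the order can reverse. Embryonic evidence for reversal is limited to two nuclear envelope sensors in mice, and the cause is unproven. Negative differences would therefore establish neither compression nor failure.

She should plot both means beside a donor-only construct, which should read longest. The tailless protein must localise like the sensor and read consistently across regions. Rho-kinase inhibition should shorten the sensor's lifetime relative to vehicle, and she should test whether stretch changes its mean or variance. Subtraction is justified if the control passes these checks, reads shorter, and is approached by the relaxed sensor. Otherwise, she should compare the force-responsive sensor with itself between regions, using embryos as replicates.

The averaging also needs correcting before these comparisons, because the fast component in tissue is probably autofluorescence. She should estimate its lifetime from the whole field, fix it in each cell's fit, and report only the slower lifetime.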